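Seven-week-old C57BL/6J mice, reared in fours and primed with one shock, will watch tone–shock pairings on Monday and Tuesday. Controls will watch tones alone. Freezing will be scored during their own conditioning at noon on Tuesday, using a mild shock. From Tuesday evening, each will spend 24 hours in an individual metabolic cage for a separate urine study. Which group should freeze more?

The schedule includes a substantial change in living conditions, and such changes can go on affecting an animal well into a later assay. Here a day alone looks especially relevant: C57BL/6J observers isolated from 24 hours before observation show weaker fear acquisition, for reasons still unknown. That would tend to narrow the expected gap.

For a history to influence a measurement, though, it must come first. These mice enter the metabolic cages hours after the last freezing is recorded. Before and between the observation sessions they are with their familiar companions, so there is no earlier isolation to carry forward.

Expect the usual result, with observers of pairings freezing more than controls, provided that the shock leaves room below the ceiling. Score the conditioning trials normally and keep the urine collection as scheduled.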